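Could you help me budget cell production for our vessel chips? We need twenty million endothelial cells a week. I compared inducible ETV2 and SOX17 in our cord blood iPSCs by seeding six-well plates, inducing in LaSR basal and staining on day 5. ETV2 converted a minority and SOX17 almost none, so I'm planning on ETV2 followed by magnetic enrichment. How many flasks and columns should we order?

Hold the order, because both efficiencies may be underestimates. ETV2 can convert around nine cells in ten in plain DMEM/F12, which could make columns unnecessary. SOX17 can improve roughly tenfold with sparse replating, although evidence across lines is thin.

First induce both lines in LaSR basal, mTeSR and plain DMEM/F12. Within each medium, compare untouched wells against cells replated on day 2 at about 18,000 cells/cm², continuing doxycycline. Choose by VE-cadherin purity and positive cells per starting cell, allowing for any suspension discarded. Divide twenty million by that yield to size your weekly seeding.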